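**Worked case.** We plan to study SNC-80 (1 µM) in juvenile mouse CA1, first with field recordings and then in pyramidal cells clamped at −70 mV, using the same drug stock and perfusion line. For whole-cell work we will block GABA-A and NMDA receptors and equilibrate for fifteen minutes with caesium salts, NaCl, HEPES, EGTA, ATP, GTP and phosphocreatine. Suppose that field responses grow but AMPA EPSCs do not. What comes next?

A dead stock would be the usual suspect, but the field response would show that it works. Notice, however, that one method leaves cells sealed while the other opens them to a large volume of fluid. An effect that disappears on opening a cell may depend on something soluble that has leaked out.

In these neurons, the candidates are the polyamines that partly block calcium-permeable AMPA receptors. Their departure can enlarge EPSCs roughly two- to threefold within ten minutes. Because δ agonists and tianeptine appear to lift this very block, little may remain for SNC-80 to do. We also added a GABA-A blocker on changing methods, so we might mistakenly credit the whole field effect to interneurons.

The next step is to repeat the recordings with 100 µM spermine in the pipette, even though we stay at −70 mV. Evoke about 20% of the maximal response from break-in onward, and check that amplitude at 10–15 minutes matches that in the first 30 seconds. Then apply SNC-80 for 10–20 minutes. An increase of about half is plausible, but findings differ across laboratories, so interleave spermine-free cells to establish the dependence locally.

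Also repeat the field experiment with and without GABA-A blockade. A direct δ effect should persist. Make the same comparison for any µ agonist, since some of these show only disinhibition even when polyamines are undisturbed.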